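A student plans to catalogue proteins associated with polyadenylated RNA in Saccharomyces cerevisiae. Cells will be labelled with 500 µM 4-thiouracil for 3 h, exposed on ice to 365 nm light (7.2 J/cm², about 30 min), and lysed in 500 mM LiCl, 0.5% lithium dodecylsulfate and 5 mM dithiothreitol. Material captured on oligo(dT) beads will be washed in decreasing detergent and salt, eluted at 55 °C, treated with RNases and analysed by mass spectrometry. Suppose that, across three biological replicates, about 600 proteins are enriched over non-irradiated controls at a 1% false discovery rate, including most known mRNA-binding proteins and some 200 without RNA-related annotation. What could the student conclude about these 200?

Enrichment over non-irradiated controls means that recovery of these proteins depends on light. Could 30 minutes of irradiation simply attach abundant bystanders to RNA? That would require a long-range reaction or extensive protein-to-protein crosslinking. However, ordinary proteins and nucleotides barely absorb at 365 nm. The light mainly excites the incorporated 4-thiouracil, whose short-lived excited state reacts with amino acids essentially touching it. A longer exposure increases the yield without extending that reach. Lithium dodecylsulfate, high salt and dithiothreitol then strip away noncovalent partners, while proteins that merely stick to the beads appear in the controls too. Indiscriminate crosslinking is therefore an unlikely explanation for 200 reproducibly enriched proteins.

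Recovery of most known mRNA binders shows that the capture worked, and a 1% false discovery rate implies roughly six statistical false positives among all 600. The student can conclude that the 200 are strong candidates for previously unrecognised RNA-binding proteins, most of which directly contact RNA in the polyadenylated fraction, with their particular targets and functions still to be established.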